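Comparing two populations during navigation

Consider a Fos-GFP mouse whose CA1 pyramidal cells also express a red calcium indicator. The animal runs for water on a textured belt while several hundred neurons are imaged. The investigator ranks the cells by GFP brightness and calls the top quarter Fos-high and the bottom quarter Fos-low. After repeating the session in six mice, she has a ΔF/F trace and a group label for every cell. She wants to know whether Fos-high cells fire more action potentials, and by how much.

A calcium signal depends on both the number of spikes and the fluorescence each spike produces. In slices, Fos-induced CA1 pyramidal cells produce smaller transients than non-induced cells for the same spikes. Their kinetics and intrinsic electrophysiology are similar, so neither gives any warning. Processing the groups identically will therefore probably undercount Fos-high spikes, and adding cells only makes the biased estimate more precise.

This changes how each outcome is read. Equal signals suggest that Fos-high cells fire more or in a different pattern. A larger Fos-high signal probably understates the difference, while a smaller one is ambiguous.

No transferable correction is established, so a numerical answer requires calibration.

1. Record neighbouring induced and non-induced cells in current clamp while imaging, using the experiment's indicator and expression method.
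2. Evoke known numbers of spikes, including bursts, and compare peak ΔF/F, integrated ΔF/F and decay at each count.
3. Calculate g, the Fos-high integrated signal per spike divided by the Fos-low value.
4. If responses are roughly linear, divide the in vivo high-to-low ratio of integrated ΔF/F per second by g. A hypothetical signal ratio of 1.2 with g = 0.75 gives a firing ratio of 1.6. Propagate uncertainty across animals, and give a range if g changes with spike count.
5. Bring the calibration traces to in vivo noise levels, run the inference pipeline, and compare the fraction of spikes recovered in each group. Thresholds may worsen the undercount by discarding small transients.

Report transient rate, amplitude, duration and integral separately. During navigation, extra Fos-high signal can come mainly from longer transients, which event counts miss.

The evidence for the smaller response is limited to slices from young mice of one reporter line, and its mechanism is unknown. It is a working expectation in behaving animals and should not be assumed for other regions, reporters or indicators. Separating spike number from pattern requires electrophysiology.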